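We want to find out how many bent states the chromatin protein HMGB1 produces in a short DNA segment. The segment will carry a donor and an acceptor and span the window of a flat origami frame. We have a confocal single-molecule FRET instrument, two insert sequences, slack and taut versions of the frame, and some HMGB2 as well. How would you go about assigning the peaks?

Your protein will meet two things, the segment and the structure holding it. The obvious comparison, before and after addition, cannot distinguish a change in the target from a signal that arises only when additive and holder share a tube. Both are new, and both can be reproducible and fit well.

There is a precedent in origami force clamps, where TATA-binding protein brings up a population near E = 0.4–0.5 that is lacking on linear DNA. As the cause is unknown, I can only suspect something similar with your frame. It would lead you to report one state too many and too much bending overall.

Begin off the frame, therefore. Measure each labelled insert as a free duplex, alone and with each protein, to locate its unbent and bent peaks. Repeat on slack and taut frames, keeping buffer, concentrations and burst selection identical.

If an extra middle population appears only with frame plus protein, and holds steady across tensions, inserts and proteins, include it in the fit as a fixed-area nuisance Gaussian and exclude it from your states. Leaving it out can distort its neighbours, while letting it float can swallow real signal. Take its area from normalised histograms whose outer peaks stand well apart.

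Position alone is no guide, because real bent complexes can lie in that range. If the population also occurs on the duplex, or tracks tension or protein identity, keep its area free and examine dye effects, fast exchange or a true intermediate.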